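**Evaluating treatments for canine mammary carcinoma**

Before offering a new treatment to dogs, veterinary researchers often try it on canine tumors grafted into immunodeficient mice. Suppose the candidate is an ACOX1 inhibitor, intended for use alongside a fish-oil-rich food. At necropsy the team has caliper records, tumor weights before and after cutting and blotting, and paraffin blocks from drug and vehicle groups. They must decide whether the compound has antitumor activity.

The decision should rest on surviving cancer cells. With this combination, fluid, necrosis and perhaps stroma may maintain a graft's dimensions while its cancer cells disappear. Using an antibody validated for dogs, stain complete cross-sections for pan-keratin and scan them whole. Working blind, measure the area of positive cells with intact nuclei outside necrosis. Divide by all tissue area, including necrosis and stroma, and multiply by drained weight. Compare groups on this burden, keeping size secondary. Evidence for the masking effect is thin, so check whether composition actually differs between your groups.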